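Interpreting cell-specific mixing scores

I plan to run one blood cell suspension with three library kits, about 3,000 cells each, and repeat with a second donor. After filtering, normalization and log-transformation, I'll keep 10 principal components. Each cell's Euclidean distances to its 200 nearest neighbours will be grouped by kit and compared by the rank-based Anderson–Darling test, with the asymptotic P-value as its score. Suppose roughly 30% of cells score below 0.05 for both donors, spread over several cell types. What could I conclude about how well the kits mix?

My first question is whether the test could produce this many low scores by itself. Nearest-neighbour distances are truncated and geometrically constrained, but the neighbours are chosen without reference to kit. If kit is unrelated to expression, the labels are exchangeable among those distances, so the constraints apply equally and cancel in a rank test. With roughly 67 neighbours per kit and few ties, the asymptotic approximation should be good. It might shift the expected 5% slightly, but hardly sixfold. Overlapping neighbourhoods make scores correlated, which widens the scatter around 5% without raising the average, and is a poor explanation for 30% across several cell types in both donors.

Next I ask what differs besides kit. Each comparison uses one suspension, so donor and starting composition cancel. Depth, gene detection and cell recovery may not cancel after normalization, but they are real differences between the resulting datasets. Unequal recovery alone would mainly change each kit's count within a neighbourhood, whereas the test compares distance distributions. Depth could contribute, so I would downsample before blaming chemistry specifically.

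I would conclude that the kits mix incompletely in this 10-component space, with a reproducible, kit-associated effect spanning several cell types. About 30% of neighbourhoods show detectable separation, against roughly 5% expected under random mixing. That fraction does not measure how large the shifts are, nor show that the other 70% mix perfectly, but the batch effect itself is real.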